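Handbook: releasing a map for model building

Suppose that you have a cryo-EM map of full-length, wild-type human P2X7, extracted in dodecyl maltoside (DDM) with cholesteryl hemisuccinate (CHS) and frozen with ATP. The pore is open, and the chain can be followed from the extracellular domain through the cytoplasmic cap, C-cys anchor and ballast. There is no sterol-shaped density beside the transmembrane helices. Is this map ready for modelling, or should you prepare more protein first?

1. Judge the sample by its cytoplasmic domain, because human P2X7 prepared at low CHS can reconstruct poorly there while the rest looks good. When intact protein yields too few complete particles, the first remedy is extraction in 40 mM DDM with about 17 mM CHS. Your map already includes this domain.
2. Accept the absence of sterol density. The ATP-bound open receptor shows no CHS even after that richer extraction, yet keeps its cytoplasmic domain.
3. Keep your recipe and build the model, since there is nothing to correct.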